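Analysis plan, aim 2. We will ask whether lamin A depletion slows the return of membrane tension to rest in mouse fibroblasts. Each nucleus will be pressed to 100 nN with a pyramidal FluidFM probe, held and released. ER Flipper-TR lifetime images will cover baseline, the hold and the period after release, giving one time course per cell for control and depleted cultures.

Release will not automatically count as the start of recovery. In HeLa, lifetime climbs further once a pyramid leaves a deeply indented nucleus. This is not established in fibroblasts, so both groups get a pilot with fixed hold time and retraction speed. For each cell, we will subtract the final in-contact lifetime from the first after release, separately for ER, envelope and contact site. If an increase exceeds the hold's noise and trend, we will adopt sharpened cylinders, accepting greater nuclear deformation and puncture at lower force. If lifetime stays level or falls, we will keep pyramids.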